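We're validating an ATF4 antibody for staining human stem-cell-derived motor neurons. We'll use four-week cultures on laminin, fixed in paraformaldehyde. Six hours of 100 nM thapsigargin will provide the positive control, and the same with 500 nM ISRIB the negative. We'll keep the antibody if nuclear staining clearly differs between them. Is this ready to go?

Your negative control assumes that a drug removes the antigen in these particular cells. Drugs acting upstream can spare one of their usual outputs in a new cell type, and the real signal that remains then looks like nonspecific binding.

In rat cortical neurons, your treatment can leave ATF4 nearly intact despite partly restoring translation. The cause is unknown and results differ among labs, so I can only suspect it in motor neurons. If it happens, you could reject a good antibody.

Don't count on ISRIB to clear neuronal ATF4. Add vehicle wells and wells with thapsigargin plus 2 µM GSK2606414, a PERK inhibitor that does suppress it in cortical neurons. Score MAP2-positive cells separately, and stain HEK293 cells treated in parallel. If ISRIB lowers the signal in HEK293 cells but only PERK inhibition lowers it in your neurons, make the PERK inhibitor your negative control.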